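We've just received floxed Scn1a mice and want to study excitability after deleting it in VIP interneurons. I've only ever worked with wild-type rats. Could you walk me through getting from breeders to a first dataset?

Cross the floxed mice to VIP-IRES-Cre and bring in Ai14 so you can see the cells. First confirm that your allele is a conditional deletion and get its genotyping protocol. I'd breed Scn1a flox/+, Cre/Cre mice to flox/+, Ai14/Ai14 mice, giving labeled wild-type, heterozygous and homozygous littermates, each with one Cre copy. That matters because the Cre allele itself can reduce VIP expression. Building those parents takes two generations, so allow six to eight months to data.

Wean and genotype by three weeks, including a test for germline deletion. Watch for seizures and deaths, and make sure your animal protocol covers them. Meanwhile, practice on spare Cre/Ai14 mice. Your rat methods will transfer, though VIP cells are small and suit 5 to 7 megohm pipettes.

Start in layer 2/3 of somatosensory cortex at one age, say P28 to P35, using 300 micron slices, potassium gluconate internal and 32 to 34 °C. Measure input resistance, rheobase, spike threshold, upstroke speed and firing across 10 to 20 pA steps. Include steps lasting several seconds, since they reveal depolarization block and distinguish irregular from continuous firing, and those subtypes may be affected differently.

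Aim for about 20 cells from five or more mice per genotype, recorded blind and analyzed with mouse as a random effect. Ai14 can turn on without both Scn1a copies being deleted, and how often depends on the cross, so count the labeled cells that have lost Nav1.1 in your first homozygotes. If many retain it, record more cells and classify them by staining afterward, since pooling would dilute the effect.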